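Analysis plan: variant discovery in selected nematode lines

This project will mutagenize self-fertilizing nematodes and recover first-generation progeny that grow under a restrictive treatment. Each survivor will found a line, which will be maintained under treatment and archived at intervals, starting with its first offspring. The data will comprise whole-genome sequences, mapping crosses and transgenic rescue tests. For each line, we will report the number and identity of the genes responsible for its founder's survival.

Gene counts will rest on the earliest unbackcrossed archive, sequenced with its parent. Filters will admit heterozygous variants across a broad range of allele fractions, including in essential genes. Lines that breed true and show single-gene rescue receive no exemption.

Counting late homozygous variants could miss a gene, because a founder may owe its survival to two heterozygous recessive losses of function. Continued treatment can fix whichever suffices in two copies while its homozygous-lethal partner disappears. The prevalence of such founders is unknown. Each proposed pair will therefore be rebuilt and compared with both single heterozygotes under the original treatment.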